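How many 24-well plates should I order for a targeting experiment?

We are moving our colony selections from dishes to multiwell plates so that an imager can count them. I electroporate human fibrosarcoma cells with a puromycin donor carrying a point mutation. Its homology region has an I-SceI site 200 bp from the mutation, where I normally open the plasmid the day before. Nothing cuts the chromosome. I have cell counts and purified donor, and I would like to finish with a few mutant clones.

Best answer: Change two things before ordering. First, leave the donor circular and have it cut inside the cell. In fibrosarcoma cells, digesting beforehand can cost about two thirds of your resistant colonies and may leave you with no targeted ones. Switching to wells won't alter that. Electroporate 10 micrograms of donor with about 13 micrograms of plasmid expressing nuclear-localized I-SceI in 0.8 mL.

Second, move the site about 1 kb from your mutation, keeping homology on either side. At 200 bp, expect most targeted clones to lose the edit.

Both recommendations rest on narrow evidence, so pilot the two donor forms at several densities, alongside uncut donor without nuclease. Equalize total DNA with empty vector, and measure each condition's plating efficiency from about 500 unselected cells.

Integration frequency is colonies / (cells plated × plating efficiency). The number of wells you need is desired mutants / (frequency × viable cells per well × targeted fraction × edit retention). Provisionally assume that one colony per thousand is targeted.

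Confirm candidates by PCR at both junctions and by sequencing, then counterselect for backbone loss and resequence.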